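How much do you remove when you remove one thing? Depleting Sec22b in immune cells is meant to interrupt deliveries from the endoplasmic reticulum. It can also nearly erase a set of endosomes, possibly by misrouting. Both help display antigens, so poor display may be blamed too heavily on the interrupted deliveries.

Pharmacologists use the mutation R509H to ask whether a drug's effect requires BRAF kinase to pair up. Some drugs also bind that mutant more weakly, so a fading response may just mean less drug on target. Both tools reach further than their labels suggest.

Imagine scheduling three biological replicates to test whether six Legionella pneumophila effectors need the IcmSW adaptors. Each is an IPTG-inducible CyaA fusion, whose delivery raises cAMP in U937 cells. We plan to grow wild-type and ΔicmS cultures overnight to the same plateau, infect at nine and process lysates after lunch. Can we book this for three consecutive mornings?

Every replicate would rest on the same deletion having only one consequence. Where functions share hardware, it may have several, and repetition faithfully reproduces them all. The equivalent of the missing endosomes or the weakened drug binding is DotL, the secretion system's coupling protein, which ΔicmS cells degrade as they enter stationary phase. The wild type at the same plateau retains it. All three mornings could agree that an adaptor-independent effector is dependent.

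Unlike the kinase's flaw, this one develops at a particular stage, and the Dot/Icm system is working before then. Spend a preliminary day blotting hourly samples for DotL. On each assay day, add IPTG in early exponential phase, allow about 2.5 hours, and harvest in late exponential phase while the mutant's DotL is undiminished, even if infection moves to the afternoon. Reserve wells in every replicate for adaptor-independent RalF. If its export drops in the mutant despite equal expression, repeat with an earlier harvest.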